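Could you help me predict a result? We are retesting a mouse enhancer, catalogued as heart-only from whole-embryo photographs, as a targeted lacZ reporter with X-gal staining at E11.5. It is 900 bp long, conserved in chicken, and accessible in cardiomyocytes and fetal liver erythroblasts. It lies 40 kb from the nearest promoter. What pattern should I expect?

The catalogue entry rests on an outside view of closely packed organs, one of them already coloured. Natural colour can disguise a dye, and whatever shows through tends to be assigned to the more conspicuous neighbour. That is probably why staining in the blood-filled liver, just below the heart, can go unrecorded. Your embryos may well look convincingly heart-only while being active in both organs. The erythroblast accessibility is a reason to look, though it cannot guarantee activity.

Expect heart staining, and leave the liver undecided until you have sections. Tell your histology service to omit xylene, since it can dissolve the X-gal product. Request 5 µm sections through both organs, imaged without counterstain for the blue and with haematoxylin and eosin for anatomy. Examine the round erythroblasts in the sinusoids as well as the hepatocytes, and confirm any staining on two sections in each of two independent embryos.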